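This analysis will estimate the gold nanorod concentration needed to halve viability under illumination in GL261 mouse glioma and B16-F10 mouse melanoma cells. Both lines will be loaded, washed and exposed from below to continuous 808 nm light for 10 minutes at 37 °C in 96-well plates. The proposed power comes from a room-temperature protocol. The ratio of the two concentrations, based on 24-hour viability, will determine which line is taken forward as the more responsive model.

**Prerequisite.** The ratio describes the response to nanorod treatment only if the beam alone spares both lines. Some mouse glioma and melanoma cultures lose viability at 37 °C under powers tolerated at room temperature, and the threshold varies by line. The proposed setting could thus make sensitivity to the laser look like sensitivity to the particles. Slight warming of medium on the bench, even as little as 2 °C, will not count as evidence of safety.

**Power selection.** Each line will be irradiated without nanorods in the final heated assembly, at five powers spanning 0.5–2.5 W, for 10 minutes. Viability at 24 hours will be divided by that of identically held, unirradiated cells. The common power will be set below the earliest decline in either line.

**Estimation.** Concentration–response curves will be fitted at that power, and the ratio reported with a confidence interval across independent runs. Every run will include nanorod-only and laser-only wells.

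**Decision.** Runs showing laser-only damage will be repeated after the power is reset. The model will be chosen from runs in which light alone spares both lines.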